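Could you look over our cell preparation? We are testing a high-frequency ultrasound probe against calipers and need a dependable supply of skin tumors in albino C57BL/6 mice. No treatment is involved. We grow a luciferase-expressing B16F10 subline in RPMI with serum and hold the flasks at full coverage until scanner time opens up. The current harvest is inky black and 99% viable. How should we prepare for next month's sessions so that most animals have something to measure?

Start from a new vial, and stop holding full flasks for the scanner. Crowding pushes B16F10 toward a dark, dendritic state that forms tumors less reliably. Your 99% shows only that membranes are intact, so you could still reach a session with little to image.

Split the thawed cells at 50–60% coverage and carry them through three to five passages, never reaching 80%. If a booking slips, split again or stagger your thaws. Examine each pellet, aiming for gray to white, and watch for branching cells or darkened medium.

The link with color rests on one laboratory's experience, and your medium and subline may change the baseline. Use a sparse flask of your own stock as the reference, and relate pellet shade to measured diameters before rejecting batches on shade alone.

Inject 2 × 10^5 viable cells intradermally within an hour, from an iced suspension that is at least 95% viable. On day 4, use tumors above 2 mm in over 90% of mice as a provisional benchmark for your subline.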